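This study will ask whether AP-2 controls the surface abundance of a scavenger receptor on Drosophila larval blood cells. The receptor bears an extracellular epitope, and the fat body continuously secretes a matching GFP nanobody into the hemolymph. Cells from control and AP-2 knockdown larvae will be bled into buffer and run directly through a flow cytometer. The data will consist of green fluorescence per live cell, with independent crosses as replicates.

The conventional analysis would read median GFP as surface abundance. However, cytometry also counts previously internalized nanobody, which can dominate despite quenching and degradation. Knockdown could then lower GFP while raising surface receptor.

We will first image control cells, comparing summed internal fluorescence (I) with surface fluorescence (S), using Rab7 and AP-2 markers to assign puncta. A complete block predicts dimming unless S rises at least (1 + I/S)-fold. Because internal dominance is untested here, conclusions about surface abundance will require cold antibody labeling of a separate extracellular epitope in another color.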